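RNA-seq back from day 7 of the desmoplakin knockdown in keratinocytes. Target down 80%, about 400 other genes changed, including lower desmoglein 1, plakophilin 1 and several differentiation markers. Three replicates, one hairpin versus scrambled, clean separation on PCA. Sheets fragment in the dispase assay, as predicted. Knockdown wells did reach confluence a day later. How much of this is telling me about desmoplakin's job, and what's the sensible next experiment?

The dispase result probably reflects desmoplakin's established job of anchoring keratin to desmosomes. I wouldn't yet attribute the 400 genes to it, because clean PCA separation shows that the groups differ consistently without telling you why. There are three main explanations, likeliest first.

- The knockdown cells are behind in differentiation. Desmoglein 1, plakophilin 1 and differentiation markers all rise after confluence, so a day's lag could produce this pattern and weaken the sheets too. Matching confluence should remove it.
- The hairpin has off-target effects, possibly including the slower growth. These should disappear with an independent hairpin.
- Desmoplakin loss itself alters differentiation. That is plausible, and should survive both controls.

Next, I'd compare scrambled, your current hairpin and a second hairpin with similar knockdown. Seed densely enough that all are confluent overnight, then switch together to about 1.2 mM calcium, assuming you grow them in low calcium. Collect at days 0, 2, 4 and 7 from three independent transductions, using different donors if these are primary cells.

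Run qPCR for DSP, DSG1, PKP1, KRT10, IVL and a few strong hits unrelated to differentiation, and blot for both major desmoplakin isoforms. Repeat the dispase assay 24 to 48 hours after the switch, when differences in stratification matter less.

If both hairpins lower the markers despite matched confluence, you probably have a real effect worth sequencing again. Rescue is the strongest confirmation, but desmoplakin's large cDNA packages poorly in lentivirus, so a pooled CRISPR knockout is more practical.

Before plating anything, compare your fold changes with a published keratinocyte differentiation time course, and check the downregulated genes for 3' UTR matches to the hairpin seed using Sylamer. That afternoon's work may reveal which explanation dominates.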